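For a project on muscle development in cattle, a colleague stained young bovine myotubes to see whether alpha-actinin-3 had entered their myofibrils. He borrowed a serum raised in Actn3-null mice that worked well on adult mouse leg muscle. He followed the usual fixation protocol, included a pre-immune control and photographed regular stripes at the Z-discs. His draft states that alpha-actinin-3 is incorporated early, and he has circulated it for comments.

Review: The images establish Z-disc labeling, but the protein responsible remains unidentified. The largest gap is that nobody has measured alpha-actinin-3 in these cultures. Adult mouse muscle differs in both species and maturity. Alpha-actinin-2 also occupies Z-discs and, if it dominates, could give identical stripes through weak cross-reaction.

The serum's origin offers no guarantee. Knockout mice can respond to shared epitopes even on paralogs they express, and a bleed taken before immunization cannot show that response.

He should blot myotubes of the same age beside adult bovine fast muscle, probing each alpha-actinin with a validated antibody. Purified standards on every blot will let him compare amounts. Because the two muscle forms migrate closely, band position alone is insufficient.

Next, he should stain control cultures alongside verified ACTN3 and ACTN2 knockdowns. A cross-reactive serum may be rescued by adsorption against purified alpha-actinin-2, followed by fresh validation. If alpha-actinin-3 proves scarce and the serum recognizes abundant alpha-actinin-2, he should drop the claim and say that the stripes may well represent the paralog.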